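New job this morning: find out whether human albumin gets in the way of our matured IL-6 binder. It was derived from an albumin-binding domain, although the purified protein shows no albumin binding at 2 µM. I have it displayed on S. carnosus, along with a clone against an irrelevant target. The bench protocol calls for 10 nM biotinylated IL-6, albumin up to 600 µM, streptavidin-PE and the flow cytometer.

A blank result at 2 µM leaves room for weak competition at 600 µM, so I may be looking for a modest loss. What would no loss look like? I can't assume a horizontal line. High albumin can push up the signal of target binders in this format, enough perhaps to mask what I'm after. My irrelevant clone would sit at background either way.

So the essential addition is an IL-6 binder from a different scaffold, with no albumin affinity, at every albumin concentration. I must also check the vector, since an albumin-binding display tag would confuse everything.

I'll take PE minus background, divide by display, and express each point relative to no albumin. Then I'll divide our binder's value by the reference's. If that stays around one with quiet negatives, I'll write "binding retained." If it sinks as albumin increases, I'll suspect residual competition, even if the raw curve looks steady.

The upward drift is only thinly documented, and this division is an unvalidated correction that assumes both proteins gain proportionally. I'll aim for similar occupancy and check with a second reference.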